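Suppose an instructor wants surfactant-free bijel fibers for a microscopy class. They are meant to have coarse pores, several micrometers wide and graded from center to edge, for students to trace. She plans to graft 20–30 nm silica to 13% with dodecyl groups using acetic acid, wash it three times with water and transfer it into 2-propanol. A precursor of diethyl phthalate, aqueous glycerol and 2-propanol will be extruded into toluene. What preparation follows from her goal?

She should transfer the washed silica directly into 2-propanol, as planned. The reasoning starts with the acetic acid, which leaves the dispersion near pH 3 after three washes. At 13% grafting, particles in that state produce graded pores up to roughly 10 µm. This is a problem when sub-micrometer pores are required, and the remedy then is NaOH to pH 8 before the transfer. Her class needs coarse, graded pores, so the adjustment would shrink the very features she wants. She should therefore leave out the base and extrude as usual.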